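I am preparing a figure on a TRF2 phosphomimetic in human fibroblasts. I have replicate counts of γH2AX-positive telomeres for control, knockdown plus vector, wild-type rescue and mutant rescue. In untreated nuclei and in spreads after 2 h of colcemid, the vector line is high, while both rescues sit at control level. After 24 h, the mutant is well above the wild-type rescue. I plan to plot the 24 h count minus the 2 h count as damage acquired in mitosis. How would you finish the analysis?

Go ahead with that plot. The subtraction misleads when a TRF2 substitution shortens the roughly four-hour delay before mitotic deprotection, so that some mitotic foci are already present at 2 h and get removed as background. The sign of this is a raised 2 h count alongside normal interphase nuclei. Your mutant matches the wild-type rescue in both measurements, so there is no early excess to misassign. The high vector counts and their rescue also show that your assay can detect a loss of protection.

1. Calculate the mean number of positive telomeres per metaphase for each line, time and biological replicate.
2. Within each line and replicate, subtract the 2 h mean from the 24 h mean. This is your estimate of the damage acquired during arrest.
3. Subtract the wild-type rescue's gain from the mutant's gain in the same replicate. This gives the effect of the substitution.
4. Plot the individual replicate values with their mean and uncertainty. Base any test on those values, since spreads from one culture are not independent experiments.
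5. Put the control line's gain beside them. Overexpressed wild-type TRF2 holds foci down even through a long arrest, so it does not represent the normal response. A mutant gain similar to the control's suggests that the protein merely permits ordinary deprotection, whereas a larger gain suggests that it increases deprotection.
6. Show the nuclear counts in their own panel. Keep them out of the subtraction, because intact nuclei and spreads detect foci and resolve sister telomeres differently.

You can write that, in these fibroblasts, the mutant protects interphase telomeres and allows deprotection that still requires prolonged arrest. That conclusion needs no additional time points.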